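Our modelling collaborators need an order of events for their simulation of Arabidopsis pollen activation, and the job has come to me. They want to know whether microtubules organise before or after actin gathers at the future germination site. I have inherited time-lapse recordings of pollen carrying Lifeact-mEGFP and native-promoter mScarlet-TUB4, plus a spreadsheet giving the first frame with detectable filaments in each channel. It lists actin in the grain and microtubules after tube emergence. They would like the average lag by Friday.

A quick average would tell the modellers that microtubules form only after germination, when the spreadsheet probably records when this reporter starts showing them. Tagged tubulin stays mostly diffuse in grains that contain antibody-detectable arrays. A native promoter and a matching mutant background do not cure that, and EB1 reporters fail too. On Friday I will explain that these recordings cannot supply the lag.

What I need is the MAP4 microtubule-binding domain, which reveals filaments in the grain as well as the tube.

My first task is to make LAT52::mCherry-MBD in a binary vector, keeping the fluorophore N-terminal, and introduce it into wild-type plants. Before buying DNA, I must resolve its source, given that the usual domain is mammalian but the pollen construct was described as Arabidopsis-derived.

Among the transformants, I want moderate fluorescence and clear filaments on both sides of germination. I will make that line homozygous and combine it with Lifeact-mEGFP.

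Reports from other labs do not all agree, so the line has to pass checks here. I will immunostain wild-type grains and tubes for β-tubulin and drop any line that looks more bundled. I will also confirm that 1.5 μM oryzalin clears the filaments in about 15 minutes. Germination, growth rate and fertility should match wild type, although that cannot vouch for the arrays, because tubes lacking microtubules still grow nearly normally.

For timing, the camera must already be running on dry grains in a humid dish when I add germination medium with 0.5% agarose. Dry grains will look diffuse, but faint microtubules should emerge near the vegetative nucleus and sperm cells within roughly two minutes.

For each grain, I will subtract the time of first microtubule appearance from the time of actin accumulation. The modellers will get that distribution, with a warning that MBD may miss some populations or slightly alter kinetics.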